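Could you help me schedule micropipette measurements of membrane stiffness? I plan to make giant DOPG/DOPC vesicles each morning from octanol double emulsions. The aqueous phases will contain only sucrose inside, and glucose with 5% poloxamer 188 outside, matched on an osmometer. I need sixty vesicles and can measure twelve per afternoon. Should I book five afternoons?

Osmotic bursting is the usual fear, but your solutions are matched. I'm more interested in your surfactant dose, which is customary in a different formulation. An additive that steadies droplets in one mixture may strain them in another, once their interfaces start rearranging.

Your mixture lacks glycerol, and without it 5% poloxamer can rupture vesicles as the octanol pulls away. Five afternoons could then give you far fewer than sixty measurements. Some labs lose nearly everything, others routinely succeed, and nobody knows why.

Before booking, make a small batch with dye inside and a fluorescent membrane label, and count filled vesicles. If you find mostly free oil against a bright background, try 0.1% w/v poloxamer outside and 0.02% inside. Should oil caps then persist, slower confined flow (about 1 mm/s), more lipid or DOPG, or one minute at 2,000 × g each helped in one salt-free setup. Book once a batch holds its dye.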